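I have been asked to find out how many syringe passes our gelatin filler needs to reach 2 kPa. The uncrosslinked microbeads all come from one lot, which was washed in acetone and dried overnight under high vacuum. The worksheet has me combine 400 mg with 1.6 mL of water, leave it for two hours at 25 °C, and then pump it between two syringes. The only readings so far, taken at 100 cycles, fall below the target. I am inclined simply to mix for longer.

Is there any reason to distrust a plain cycle series? High vacuum can make gelatin beads slow to take up water. That matters when pumping starts straight away, because surfaces must be hydrated before shear can stick them together. My beads, though, spend two hours in water first, and one hour is enough to remove that handicap. Their drying history should therefore have little bearing on stiffness.

I will keep the powder and the worksheet, mix fresh samples for 100, 150 and 200 cycles with air excluded, and measure each immediately. Then I can narrow down the count that reaches 2 kPa.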